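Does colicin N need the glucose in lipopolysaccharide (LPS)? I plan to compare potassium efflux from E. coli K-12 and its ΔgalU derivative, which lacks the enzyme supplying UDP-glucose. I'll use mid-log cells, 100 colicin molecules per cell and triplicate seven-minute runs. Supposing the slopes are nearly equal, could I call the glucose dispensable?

**Best answer:** Your argument equates cutting a supply with eliminating its product. Whenever a little survives and a little suffices, a needed component looks unnecessary. Enzymologists meet this after filtering out an enzyme that interconverts sugars: traces probably slip through, making additional sugars look like substrates for the next enzyme.

Here, some LPS probably still receives glucose. Even a hypothetical 1% of a million molecules would outnumber your colicin a hundredfold, so you could dismiss a real requirement.

Deleting a supplier need not mimic deleting a transferase. At this dose ΔgalU responds almost normally, while ΔwaaG, which cannot attach the first glucose, and ΔwaaF stay flat. Growth won't reveal this, since ΔgalU and ΔwaaG both look partly sensitive. Add both transferase mutants, confirm that they match their untreated efflux traces, and examine the ΔgalU LPS before concluding anything.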